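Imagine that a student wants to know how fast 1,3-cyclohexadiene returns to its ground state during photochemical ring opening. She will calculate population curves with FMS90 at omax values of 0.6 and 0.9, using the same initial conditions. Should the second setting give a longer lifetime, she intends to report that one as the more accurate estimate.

**What could her quick conclusion get wrong?** It could mistake lost spawns for convergence. Both 0.9 and 0.1 artificially slow transfer in a two-dimensional butatriene cation model, though this is unestablished for full-dimensional molecules.

**Why isn't higher better?** One threshold governs opposing tests. A child's overlap with its parent must exceed omax, while its overlap with existing functions after back-propagation must fall below omax.

**What should she do?** She should choose about 0.4–0.6, starting at 0.6, hold poptospawn at 0.01 or below, and report the lifetime once lowering csthresh no longer changes the populations.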